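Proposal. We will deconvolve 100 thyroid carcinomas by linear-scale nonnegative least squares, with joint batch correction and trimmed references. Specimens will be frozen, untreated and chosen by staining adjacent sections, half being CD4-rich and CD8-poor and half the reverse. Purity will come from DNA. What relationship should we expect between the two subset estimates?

Review. Similar profiles drawing on common signal can rise and fall in opposition artificially. Fly wings offer an analogy, where an excess receptor suppresses native signaling, probably by commandeering a shared partner. In deconvolution, genes extreme in tumors can tip the squared-error fit toward one subset, so an unexplained r ≤ -0.3 ordinarily prompts rounds of gene removal.

Here, though, selection by staining establishes an inverse relationship independently of the fit. Faithful estimates should correlate negatively, quite possibly below -0.3, and pruning until that disappeared would erase a real feature of the cohort. Fit as proposed, expect anticorrelation, and report the subsets separately as relative abundances in these selected tumors.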